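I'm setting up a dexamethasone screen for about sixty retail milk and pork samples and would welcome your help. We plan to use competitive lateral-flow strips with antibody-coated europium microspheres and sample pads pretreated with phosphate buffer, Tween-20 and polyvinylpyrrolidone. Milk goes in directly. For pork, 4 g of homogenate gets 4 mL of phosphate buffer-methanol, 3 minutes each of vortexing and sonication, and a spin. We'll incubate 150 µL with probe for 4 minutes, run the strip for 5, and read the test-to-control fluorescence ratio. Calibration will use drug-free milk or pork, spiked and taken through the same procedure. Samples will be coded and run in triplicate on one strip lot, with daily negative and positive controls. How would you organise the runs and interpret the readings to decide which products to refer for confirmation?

It helps to follow the dexamethasone through your procedure. It is stable over these few minutes, partly associates with protein and fat, and then competes for antibody during incubation and flow. Extraction and binding need not be complete, provided your calibrators experience the same losses and timing. Let spikes soak into the pork before extraction so that they behave more like real residues.

The antibody meanwhile meets casein, fat, or muscle proteins and methanol, which could weaken binding or slow the microspheres and mimic a positive. However, your calibrators contain those same components, the pretreated pad helps flow, and the ratio partly cancels strip variation. Only differences between products remain, and they would have to rival the signal change at your cutoff. That is unlikely to undermine screening of ordinary milk and lean pork, though unusually fatty products could shift borderline readings. Related steroids, especially betamethasone, may also bind, which confirmation will resolve.

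I would go ahead, running milk and pork in separate batches with their own curves. Randomise the coded samples, bring them to room temperature, and stagger starts so that every strip gets exactly four plus five minutes. Put negatives and controls spiked at your decision level at both ends of each day's run. Set each cutoff using about twenty varied blanks and the same materials spiked at or below your legal limit, aiming to flag at least 95% of the spikes. The EU limits, for example, are 0.3 µg/kg in milk and 0.75 µg/kg in pig muscle.

A lower test-to-control ratio means more drug. Refer products whose mean ratio is at or below the cutoff, or whose triplicates straddle it, for LC-MS/MS, along with a few negatives. Repeat strips with weak control lines or poor flow, and batches with failed controls. Report the rest as screen-negative at the validated level.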